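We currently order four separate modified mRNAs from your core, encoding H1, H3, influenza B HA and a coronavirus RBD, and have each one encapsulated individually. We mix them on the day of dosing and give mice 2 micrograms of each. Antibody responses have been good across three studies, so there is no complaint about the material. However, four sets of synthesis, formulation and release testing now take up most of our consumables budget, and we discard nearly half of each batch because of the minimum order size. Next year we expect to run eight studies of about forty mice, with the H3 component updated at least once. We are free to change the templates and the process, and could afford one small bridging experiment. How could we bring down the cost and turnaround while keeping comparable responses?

I would keep the four separate mRNAs, order them in bulk, and have them co-encapsulated in lots that cover several studies. This removes most of the repeated formulation and testing while preserving the antigens you know work.

1. Order for the year. Assuming all 320 mice receive a prime and boost, you need 1.28 mg of each RNA, so about 2 mg allows for losses and bridging. Buy the three stable components once, and H3 in two smaller lots.

2. Store the unformulated RNA in aliquots at minus 80°C. An H3 update then requires just one new synthesis, using the same backbone and untranslated regions, and one formulation.

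3. Mix the RNAs at equal mass and formulate two or three times a year with your current lipids. Test each RNA for identity and integrity beforehand, then test each finished lot for size, encapsulation, endotoxin and component ratio by RT-qPCR or digital PCR.

4. Freeze the particles in aliquots sized for one dosing day, typically in Tris buffer with about 10% sucrose at minus 80°C. Check size, encapsulation and expression after thawing and again every few months. This should eliminate most of your waste.

5. Bridge with three groups of eight to ten mice, comparing your current mixture, fresh co-encapsulated material and frozen co-encapsulated material, all at 8 micrograms total. Measure HAI for each influenza strain and RBD binding or neutralization two weeks after the boost. Agree on a margin beforehand, such as geometric means within twofold, recognizing that this size only detects substantial losses.

If H3 will change more than once or twice, co-encapsulate the other three and add separately formulated H3 on the day. If co-encapsulation disappoints, larger frozen lots of your four current products would still save a good deal.

If synthesis costs still dominate, one transcript encoding a secreted fusion is workable, although it fixes the ratio and must be remade for every H3 update. Use the order signal peptide, B, H3, H1, RBD, with whole HA ectodomains and a foldon flanked by glycine-rich linkers at each junction. Keep B first, because an antigen ahead of it can lower HAI titers against B and sometimes its neighbor. Your strains may behave differently, so confirm full-length secretion, then use the fusion in place of the fresh co-encapsulated bridging group and check all four responses. If adding RBD costs potency, co-encapsulate it as a second mRNA with the three-HA fusion.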